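Dear student,

At a glance, you might think that Prussian Blue nanoparticles partly disintegrate the moment they go from water into neutral buffer, since their absorbance falls at once. That first fall is a reversible response to pH, and including it exaggerates the decay.

You might likewise take the solid that calcium brings down from a mild seaweed extract for alginate. It contains other material, including fucose-rich polysaccharide, so its weight exaggerates the yield. Each time, one contributor is awarded a total that others helped to make.

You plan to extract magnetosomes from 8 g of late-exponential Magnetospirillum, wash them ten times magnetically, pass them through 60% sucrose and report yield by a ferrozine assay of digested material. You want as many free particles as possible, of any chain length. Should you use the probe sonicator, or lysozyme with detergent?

Your iron total is open to the same mistake. The magnet is your calcium, and unbroken cells are what comes down uninvited. Like the pH response, they enlarge the number, but no matched reference will cancel them. Lysozyme could seem to win while freeing fewer particles.

Use the sonicator. Whole cells can get past washes and sucrose alike, and since magnetite may be just 25–45% of their iron, they keep much that lysed cells shed. Lysozyme's roughly 90% lysis could inflate your yield by 25–45%, though that figure is calculated and the evidence only suggestive. Pulse on ice for 20 minutes, look for over 99% lysis in stained-cell counts, and search many electron microscopy fields. If you find cells, disrupt and purify again before assaying.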